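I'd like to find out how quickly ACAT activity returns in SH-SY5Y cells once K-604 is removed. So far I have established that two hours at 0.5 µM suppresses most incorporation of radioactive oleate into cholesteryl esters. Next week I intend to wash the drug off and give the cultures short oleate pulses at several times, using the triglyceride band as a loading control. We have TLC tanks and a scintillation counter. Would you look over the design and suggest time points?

Keep the washout, but measure the enzyme in lysates reconstituted with excess cholesterol. In living cells, esterification reflects both working ACAT and the cholesterol within its reach. That pool grows within minutes of inhibition, so your pulses would probably rise above vehicle and exaggerate recovery. Triglyceride labeling cannot correct this, and even whole-cell cholesterol may show no change.

**Harvest.** Seed three wells per condition and time in six-well plates. Wash vehicle and K-604 wells alike, collecting just before the wash and 15, 30, 60, 90 and 120 minutes afterward.

**Solubilize.** Use 75 µL per well of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors. Measure protein on an aliquot.

**Equalize the substrate.** This is what removes the bias. Transfer 10 µL lysate to 100 µL mixed micelles containing 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. Vortex, then allow five minutes on ice.

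**React.** Start with roughly 10 nmol radiolabeled oleoyl-CoA on albumin, and shake at 37°C. At exactly ten minutes, stop with chloroform:methanol (2:1) and add 50 µg carrier cholesteryl oleate.

**Quantify.** Resolve the extract by TLC in 90:10:1 petroleum ether:diethyl ether:acetic acid, and count the cholesteryl ester. Activity equals (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed). Plot it as a percentage of vehicle harvested at the same time.

**Validate.** Product should be proportional to time and protein. K-604 inhibition persists through this preparation, which you should confirm with a dose series harvested without washing. Values clearly above vehicle call for checking cholesterol saturation and enzyme levels.

Recovery on the order of an hour is a reasonable starting guess, but the evidence for that timing is narrow, so let your own curve decide.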